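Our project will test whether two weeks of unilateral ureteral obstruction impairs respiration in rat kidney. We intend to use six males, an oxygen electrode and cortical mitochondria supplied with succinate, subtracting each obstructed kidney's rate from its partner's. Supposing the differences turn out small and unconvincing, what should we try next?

Ask whether the surgery could alter both terms of that subtraction. A difference shrinks just as readily when its baseline moves as when the effect is weak. Fat cells given a calcium pump inhibitor can seem less responsive to stimulation merely because their resting oxygen use has climbed.

Your baseline is the partner kidney. In mice, its mitochondria can be substantially impaired after 14 days, so agreement between sides may mean shared damage. In rats, treat that as a suspicion, which more pairs cannot settle.

Run a cohort with concurrent sham-operated rats. Assay all three kidney groups together at equal protein, on both succinate plus rotenone and pyruvate plus malate, and estimate each contrast with a confidence interval. If the damage is bilateral, both kidneys should fall below sham.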